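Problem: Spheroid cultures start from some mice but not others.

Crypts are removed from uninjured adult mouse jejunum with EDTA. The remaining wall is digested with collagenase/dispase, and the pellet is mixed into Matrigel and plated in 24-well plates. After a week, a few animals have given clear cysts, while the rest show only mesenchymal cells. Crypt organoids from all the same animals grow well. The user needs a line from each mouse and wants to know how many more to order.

Embedding the pellet like crypts is the usual approach, but it gives these cells no chance to attach and spread on a surface first. Expect roughly two thirds of mice to fail that way, which can pass for biological variation. Change the seeding before ordering animals. These volumes are starting values.

1. Coat each well with 150–200 µL Matrigel and set it at 37°C.
2. Wash the pellet twice in basal medium (Advanced DMEM/F12 with antimicrobials) containing 2 mM EDTA, then twice in DPBS with 10% serum. Spin each time at 300 × g for five minutes at room temperature.
3. Resuspend in **liquid** EGF/Noggin/R-spondin (ENR) medium and spread about 250 µL over each gel.
4. **Allow one hour for attachment** at 37°C in 5% CO2. This is the decisive step, and an underlay beneath cells suspended in gel cannot replace it.
5. Gently remove the medium and unattached material.
6. Cover with 100–150 µL Matrigel and let it set.
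7. Add 500 µL ENR with 10 µM Y-27632.
8. At 48 hours, switch to basal medium and feed every other day. Spheroids left in ENR darken and shrink unless replated every two days.
9. Look for cysts around day six. Passage them while expanded but still clear, using ordinary domes every four to six days. Replating removes the mesenchyme.

Most or all mice should now be productive. Pilot a few to learn how many wells you need. The evidence comes from one laboratory, so split a digest between both formats to check the benefit.

Confirm that the cysts keep growing without mesenchyme or added growth factors, since ordinary organoids turn cystic near mesenchyme and revert without it. Judge purity by microscopy and epithelial markers, because the spheroids themselves express some mesenchymal genes.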